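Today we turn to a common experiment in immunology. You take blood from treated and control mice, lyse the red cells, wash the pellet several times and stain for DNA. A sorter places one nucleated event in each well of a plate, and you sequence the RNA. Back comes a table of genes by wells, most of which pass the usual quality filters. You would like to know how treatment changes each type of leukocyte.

Before testing anything, ask what the sorter guaranteed. It found a nucleus in the drop. A surviving red cell or reticulocyte is small and has no nucleus, so it can ride along, bringing mRNA that is mostly globin. The leukocyte supplies enough genes to satisfy your filters. Even with careful preparation, something like four wells in ten can be affected, some heavily, so trimming a few outliers will not do.

First, give every well a score. Take log(normalised counts per million + 1) for each of Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and average the four values. Also divide globin counts by total counts.

Second, draw histograms of the score and of each gene. A peak near zero, with higher peaks where the genes climb together, suggests co-sorted cells. A uniform background that also appears in no-cell wells suggests ambient RNA.

Third, cut tiers at your own valleys, because depth and scaling move the peaks. If you see no valleys, keep the score continuous.

Fourth, retain wells with a clear leukocyte identity and adequate non-globin depth. Globin alone does not make a cell erythroid.

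Fifth, and this matters most, include the tier as a covariate whenever you test expression or the number of detected genes. Globin uses up reads and can distort both.

Sixth, count tiers by animal, plate and condition. Make sure clusters do not track them and that your main effects hold in globin-free wells.

The evidence here is thin, so measure your own frequency and compare adjusted with unadjusted results. Tiers might reflect red-cell number or maturity, so treat them only as categories. Before a large run, you could pilot a Ter119 exclusion gate to see whether it helps. Remember also that this approach is unsuitable when erythroid cells are your target, and that droplet sequencing usually calls for ambient RNA correction.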